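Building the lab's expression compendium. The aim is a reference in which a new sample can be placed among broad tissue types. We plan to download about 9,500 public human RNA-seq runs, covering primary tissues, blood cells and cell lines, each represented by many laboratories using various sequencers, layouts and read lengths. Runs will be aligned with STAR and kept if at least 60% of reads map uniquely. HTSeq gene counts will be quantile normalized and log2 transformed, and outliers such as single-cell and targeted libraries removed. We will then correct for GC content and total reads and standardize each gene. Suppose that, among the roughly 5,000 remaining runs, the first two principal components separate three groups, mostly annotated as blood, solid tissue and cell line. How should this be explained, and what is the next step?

My first question is whether laboratory and sequencing differences could produce these groups. They certainly affect expression profiles, through library preparation, RNA quality and read length, and correcting for GC content and depth won't remove them all. But to create this pattern, they would have to be both very large and consistently aligned with sample type across many independent laboratories. Each type here spans many laboratories and setups, so those effects should mostly add scatter within groups.

Against that, the biological differences are enormous. Blood cells express haematopoietic programmes, solid tissues express matrix and specialized organ genes, and cell lines share proliferation and culture adaptation. Thousands of genes differ, many by tenfold or more, whereas technical shifts for most genes are considerably smaller. With single-cell and targeted libraries removed, I expect biology to dominate the leading components.

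I would therefore read the three groups as real differences between blood, solid tissue and cultured lines, and proceed with the reference. Next I'd inspect the loadings to name the programmes, review samples whose positions disagree with their annotations, and build a nearest-neighbour or centroid classifier, using further components for finer tissue types. Holding out whole studies will give a realistic measure of its accuracy. Finally, I'd freeze the gene list, quantile distribution, correction coefficients, gene means, standard deviations and loadings, so that each new sample is processed identically and projected into the same space.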